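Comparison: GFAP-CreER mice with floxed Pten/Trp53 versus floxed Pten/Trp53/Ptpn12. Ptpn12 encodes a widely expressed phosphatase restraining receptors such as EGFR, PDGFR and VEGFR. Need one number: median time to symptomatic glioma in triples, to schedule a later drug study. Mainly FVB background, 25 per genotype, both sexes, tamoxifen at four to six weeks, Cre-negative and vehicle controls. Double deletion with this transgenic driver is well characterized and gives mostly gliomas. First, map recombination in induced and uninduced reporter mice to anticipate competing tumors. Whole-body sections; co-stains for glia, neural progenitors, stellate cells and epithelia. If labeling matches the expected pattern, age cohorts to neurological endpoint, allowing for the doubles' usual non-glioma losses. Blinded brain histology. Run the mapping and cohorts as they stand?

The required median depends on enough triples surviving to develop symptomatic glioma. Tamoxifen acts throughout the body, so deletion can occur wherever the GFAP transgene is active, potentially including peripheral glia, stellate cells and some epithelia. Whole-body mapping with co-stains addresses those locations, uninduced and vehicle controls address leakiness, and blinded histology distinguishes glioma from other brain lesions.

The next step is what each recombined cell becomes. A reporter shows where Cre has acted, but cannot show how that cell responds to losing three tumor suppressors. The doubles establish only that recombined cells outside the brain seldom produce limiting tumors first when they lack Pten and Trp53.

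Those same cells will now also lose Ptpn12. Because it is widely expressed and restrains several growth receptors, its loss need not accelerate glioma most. The issue is therefore whether the map can identify every lineage that depends on those receptors. VEGFR acts chiefly in endothelium, where losing Ptpn12, Pten and Trp53 together would strengthen growth signaling while removing a major checkpoint. None of the co-stains marks that lineage. Because glia and stellate cells lie against vessels, rare reporter-positive endothelial cells could be credited to their neighbors and accepted as the expected pattern.

The stated facts cannot establish that this driver reaches endothelium, or how much disease would follow. That knowledge comes only from experimental findings, and the evidence is limited: GFAP-CreER can be active in a few endothelial cells of the skin, and these can suffice for angiosarcoma in nearly every triple even though doubles show no such lesions. Other GFAP lines may behave differently, but losses approaching that scale could leave no glioma median to estimate.

The plan should not run as it stands. Add CD31 to the reporter panel and deliberately search vessels, especially in skin, including sections that look unlabeled at low power. Confirm apparent overlap by confocal imaging with nuclear ERG. Release the cohorts if thousands of endothelial cells from several induced mice prove negative. Even sparse labeling would instead favor confining deletion to the brain before scheduling the drug study.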